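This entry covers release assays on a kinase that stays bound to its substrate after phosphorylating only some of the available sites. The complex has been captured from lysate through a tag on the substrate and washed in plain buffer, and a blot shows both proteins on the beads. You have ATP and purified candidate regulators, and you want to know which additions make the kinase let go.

1. Preincubate half the beads with 10 µM ADP and 10 mM MgCl₂. Washing can strip bound ADP, letting ATP bypass the slow exchange that regulators may control and making them look dispensable.
2. Give the other half magnesium buffer alone, to reveal what loading changes.
3. Lengthen loading until ATP-only release stops falling. Avoid further nucleotide-free washes, which could empty the pocket again.
4. Follow release with buffer, 100 µM ATP, regulators, or both. If only preloaded beads need regulators, suspect lost ADP before lost partners. Confirming that mechanism requires measuring ADP dissociation.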